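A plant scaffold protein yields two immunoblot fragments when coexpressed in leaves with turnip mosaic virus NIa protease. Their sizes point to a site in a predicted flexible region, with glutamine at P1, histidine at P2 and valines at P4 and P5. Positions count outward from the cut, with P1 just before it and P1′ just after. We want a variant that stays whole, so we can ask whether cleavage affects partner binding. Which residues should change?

The usual choice, replacing P1 glutamine with alanine, assumes that the protease can align with this region in only one way. Yet fragments appear whenever any alignment permits cutting. NIa strongly prefers valine at P4 and a small residue at P1′, while occasionally tolerating unusual residues at P1 and P2.

Consider an alignment one residue upstream. The old P5 becomes P4, the old P2 becomes P1, and the old P1 becomes P1′. In the wild type, this puts valine at P4 but an unfavorable glutamine at P1′. In the mutant, P1′ is alanine, so both strong preferences are met and cleavage may follow the histidine. The design follows from this.

1. Write out the mutant from P8 to P3′, and slide the cut one and two residues each way.
2. Flag every register with valine at P4 and alanine, serine, glycine or threonine at P1′, even without glutamine at P1. A favored P6, such as asparagine, or a basic P2 strengthens the suspicion.
3. If nothing is flagged, begin with the single substitution. If the upstream register is flagged, as here, change both P2 and P1 to alanine. Each alignment then loses its P1 residue.
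4. Rescan, because the second alanine could itself serve as P1′ for a cut two residues upstream.
5. Tag both ends, since one fragment may barely accumulate, and test wild-type, single and double versions together against active and inactive protease.
6. Require an absence of fragments. Partial cleavage also leaves full-length protein, so that band cannot establish resistance.

A gel cannot resolve a one-residue shift, so locating the cut requires terminal sequencing or mass spectrometry. The shift is an inference from one ectopically expressed protein, and the double change is supported only for turnip mosaic protease. Test plum pox protease separately, and scan for enzymes such as tobacco etch protease using their own recognition rules.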